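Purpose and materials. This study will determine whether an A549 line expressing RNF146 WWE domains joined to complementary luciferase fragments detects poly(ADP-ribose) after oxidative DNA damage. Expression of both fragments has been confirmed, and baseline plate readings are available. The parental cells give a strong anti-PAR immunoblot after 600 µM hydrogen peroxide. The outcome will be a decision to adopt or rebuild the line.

Dosing. We will test 3.1, 6.25, 12.5, 25, 50, 100 and 200 µM peroxide for 30 minutes, with eight wells each plus vehicle. The blot dose will not be used because it can suppress light from a functional sensor. We expect the useful interval to be 12.5–50 µM, but its transfer to A549 cells is uncertain.

Measurement. Wells will be read four minutes after receiving fresh medium with 150 µg/mL D-luciferin. A matched R163A line, whose mutated WWE domain cannot bind PAR, will be processed identically. The endpoint is each line's treated mean divided by its own vehicle mean.

Interpretation. An elevated sensor ratio with an unchanged mutant ratio will count as PAR. Reductions in both will be classified as interference. We will not fit a monotonic curve across a downturn, and negative blots at low doses will not overrule this more sensitive assay.

Decision. Adoption requires a response on the ascending limb that decreases with a PARP inhibitor and increases with a PARG inhibitor. Weak output at 100 or 200 µM will not be grounds for rebuilding.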